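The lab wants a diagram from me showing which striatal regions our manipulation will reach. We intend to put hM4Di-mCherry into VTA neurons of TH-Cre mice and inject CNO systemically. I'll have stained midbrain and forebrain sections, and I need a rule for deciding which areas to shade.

Ordinarily I'd shade wherever the receptor's tag appears, but that can cover less striatum than unfused mCherry does. Since CNO reaches cell bodies, pale areas could lose input too. I'll therefore compare both constructs in several mice each, keeping vector properties, injections, timing and histology alike, and count VTA and nigral cells. Different populations mean co-expressing a distinguishable cell filler with the receptor before drawing. Matching populations and maps let me trace the fusion. Matching populations with broader mCherry mean shading the broader area as potentially affected.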